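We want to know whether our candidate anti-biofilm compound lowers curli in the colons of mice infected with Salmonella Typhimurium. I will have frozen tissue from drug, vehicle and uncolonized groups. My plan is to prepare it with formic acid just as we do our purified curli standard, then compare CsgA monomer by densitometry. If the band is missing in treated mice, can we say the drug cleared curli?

No, because curli-containing colon can lack that band. In this infection, one acid treatment leaves colon signal in the gel well even while the purified standard resolves properly.

Put every group through three cycles of 90% formic acid in a hood, freezing and lyophilization, and keep the wells on during blotting. Even then, some infected mice give no bands without any drug, and recovery may be incomplete, so intensity reflects only the CsgA you extracted. Compare recovered CsgA across the whole drug and vehicle groups, and mark missing bands "CsgA not detected" instead of "cleared."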